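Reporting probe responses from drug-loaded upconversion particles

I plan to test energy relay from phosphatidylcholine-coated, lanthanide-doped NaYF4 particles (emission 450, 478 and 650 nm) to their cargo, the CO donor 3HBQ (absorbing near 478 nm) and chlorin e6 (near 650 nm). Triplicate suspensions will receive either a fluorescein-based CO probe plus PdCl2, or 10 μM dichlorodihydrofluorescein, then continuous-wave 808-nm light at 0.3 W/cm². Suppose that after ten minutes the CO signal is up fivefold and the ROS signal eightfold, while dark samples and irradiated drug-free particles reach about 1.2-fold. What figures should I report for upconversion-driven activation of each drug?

Let's suppose our attribution proves wrong despite clean controls. Dark samples cover spontaneous reactions, and irradiated drug-free particles largely cover heating and light acting on the probes. Neither would reveal the laser exciting the drugs directly. However, 808 nm lies about 150 nm beyond chlorin e6's red band and much further from 3HBQ's, while 0.3 W/cm² of continuous light is orders of magnitude too weak for useful two-photon absorption. We can reasonably dismiss that route.

The controls also can't see the drugs affecting each other. Singlet oxygen from chlorin e6 could oxidise 3HBQ and release CO, and excited 3HBQ could contribute some probe oxidation. That is plausible with shared cargo, and it matters for assigning each response to one emission band. Still, the CO would come from 3HBQ, the energy would come from upconversion, and chlorin e6, an efficient sensitiser, remains the likeliest main source of ROS.

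We can therefore report fivefold for CO and eightfold for ROS alongside the 1.2-fold controls, or about 4.2-fold and 6.7-fold over control. We should label these as upconversion-driven probe responses of the co-loaded particles, since they are not yields and can't rank the drugs. To claim that each band activates its own drug independently, we would also need singly loaded particles.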